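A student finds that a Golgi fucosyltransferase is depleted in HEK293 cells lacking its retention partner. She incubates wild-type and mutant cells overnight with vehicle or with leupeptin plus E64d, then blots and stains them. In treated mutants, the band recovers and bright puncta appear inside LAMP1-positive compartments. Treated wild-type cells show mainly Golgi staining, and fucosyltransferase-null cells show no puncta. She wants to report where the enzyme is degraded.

The location of a rescued protein reveals its normal destination only if the rescuing treatment lets it get there.

**Question 1. When does that condition fail, and does it fail here?**

It can fail after prolonged bafilomycin A1, which inhibits the proton pump in the Golgi and endosomes as well as lysosomes. A poorly retained enzyme may then collect in the Golgi, apparently unable to leave. One would need to isolate lysosomes without that drug and blot for protein and fragments, with and without protease inhibitors. This student used only leupeptin and E64d, which inhibit proteases and leave the pump working. Her enzyme also visibly reaches LAMP1-positive compartments. She can read the images in the ordinary way, with no need for fractionation.

**Question 2. How should she analyze her data?**

She should use unsaturated images acquired with identical settings and subtract the background defined by the null cells. Next, she should outline each cell and draw Golgi and lysosomal masks from the marker channels. Dividing the enzyme intensity within each mask by whole-cell intensity gives the fraction in each compartment. She should compare those fractions across genotypes and treatments, using independent cultures as replicates. Finally, she should normalize the blot bands to a loading control and calculate the treated-to-vehicle ratio for each genotype. The wild-type comparison matters because some enzyme reaches lysosomes during normal turnover.

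**Question 3. What may she conclude?**

If the measurements confirm greater rescue and lysosomal accumulation in the mutant, she can report that losing the partner increases delivery to lysosomes, where the enzyme is degraded. Faint lysosomal staining with vehicle fits that reading, since digestion destroys the epitope. Incomplete recovery would not overturn it, because these two compounds do not inhibit every lysosomal protease, although she should avoid claiming that every missing molecule takes this route.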